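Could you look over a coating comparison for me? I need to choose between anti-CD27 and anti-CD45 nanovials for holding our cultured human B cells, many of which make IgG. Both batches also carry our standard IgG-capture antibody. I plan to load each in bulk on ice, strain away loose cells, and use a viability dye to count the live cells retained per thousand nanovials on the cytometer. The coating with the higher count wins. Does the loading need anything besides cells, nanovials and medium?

No, your ordinary loading is right for this comparison.

There is a related experiment in which I would add something. When cultured human B cells are loaded in bulk into IgG-capture nanovials, those holding IgM-positive cells pick up false IgG signal, even on ice. Anyone measuring IgG secretion should therefore add soluble anti-IgG to the cells before loading and rinse it out before warming, which reduces that background.

Your readout, however, is a count of live cells made with a viability dye. IgG may well collect on your nanovials, but you never stain for it, and it contributes nothing to the count. IgG background cannot change which coating wins.

I would run it like this:

1. Mix one cell suspension well and divide it between the two coatings, so that both start with the same cells at the same viability.
2. For each tube, suspend 244,000 cells in 50 µL and mix them on ice with about 1.4 nanovials per cell. Keep that ratio identical between coatings, since it affects how many nanovials end up occupied.
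3. Add 1 mL of biotin-free medium and leave the tubes undisturbed on ice for one hour.
4. Collect each sample on a strainer and rinse twice with 1 mL of wash buffer to remove free cells. Handle both alike, because retention through these rinses is part of what you are comparing.
5. Recover the nanovials and apply your viability dye according to its usual instructions. You do not need a warm period for collecting secretion.
6. Run both samples with the same cytometer settings, gate on nanovials, and calculate the live cells retained per thousand.

Load without a blocker, as you planned, and take forward the coating that holds more live B cells.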